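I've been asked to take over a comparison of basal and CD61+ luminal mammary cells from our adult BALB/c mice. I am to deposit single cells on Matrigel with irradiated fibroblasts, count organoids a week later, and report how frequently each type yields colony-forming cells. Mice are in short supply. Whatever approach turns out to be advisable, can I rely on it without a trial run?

I can take it as known that organoid counts miss about half the luminal wells containing colony-forming cells and few basal ones, falsely ranking luminal cells lower. I can also rely on replating, which works for mouse mammary cells. What I can't adopt untested is visual scoring in my setup. That needs pilot wells from both types, scored and then individually replated, empty-looking ones included. Since I expect the misses to change the comparison, I'll replate every well, take the fraction giving colonies as the frequency, and report output per positive clone separately.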